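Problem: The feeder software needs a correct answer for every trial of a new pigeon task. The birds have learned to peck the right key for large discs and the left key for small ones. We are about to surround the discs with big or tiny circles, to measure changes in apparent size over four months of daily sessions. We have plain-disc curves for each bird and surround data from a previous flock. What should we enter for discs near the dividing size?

Score each peck against a running estimate of the bird's own perceptual boundary for that surround. Scoring by true diameter teaches pigeons to cancel the illusion. Feeding borderline trials randomly, always or never also shrinks it, because mistakes on the other discs remain lopsided.

1. Interleave plain discs throughout, once performance on them is stable and unbiased.
2. Fit Pr(large) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Here x is diameter minus the dividing size, Φ the cumulative normal, λ the lapse rate, S_c noise, D a shared key preference and P_c the shift for surround c, zero for plain discs.
3. Take Gaussian priors for P_c from the previous flock, and later from the bird's own sessions. Use a zero-centered Gaussian for D and gamma priors for S_c.
4. Begin each day at the prior means. Once every condition has appeared, update after each trial.
5. Feed "large" above the posterior mean of P_c and "small" below it. Omit D, so that favoring a key still costs grain.

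Evidence for this approach is thin and does not come from birds, so first check that your code recovers known shifts from simulated pigeons that learn from food.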